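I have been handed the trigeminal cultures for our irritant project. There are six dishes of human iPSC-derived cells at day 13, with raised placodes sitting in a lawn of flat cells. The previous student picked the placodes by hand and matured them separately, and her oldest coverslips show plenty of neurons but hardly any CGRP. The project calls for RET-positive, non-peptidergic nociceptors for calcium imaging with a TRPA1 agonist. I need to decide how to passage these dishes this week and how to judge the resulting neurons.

A hasty verdict would call her coverslips a failed differentiation, and I would end up changing a procedure that suits the job.

When does missing CGRP matter? It matters when the aim is peptidergic neurons that release it. The flat cells appear to sustain that fate, so placodes picked away from them lose CGRP. For a release assay, I would dissociate the entire dish with Accutase and seed 200,000 total cells/cm² on Matrigel with 2 µM forskolin.

But this project calls for non-peptidergic neurons, which are what picking produces. Carrying the lawn along would favor the wrong subtype. I will pick as usual.

1. Around day 15, I will lift the placodes under the microscope, taking as few flat cells as I can.
2. I will replate them with our usual coating and maturation medium, watching attachment and survival over the next few days.
3. I will let them mature before judging their identity, planning for day 55 or later. Both fates show CGRP and TRPV1 early on, so an early stain cannot settle the question.
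4. I will stain sister coverslips for RUNX1, RET and CGRP alongside a neuronal marker. Persistent RUNX1 and RET without CGRP will indicate the cells we want.
5. I will record baseline calcium, apply vehicle and then the TRPA1 agonist, and divide the number of responding neurons by the number of viable neurons imaged. I should plan for roughly half to respond, and so image a little over twice as many as I need.
6. If I also try capsaicin, I will use 25 µM and expect only a minority to respond. A weak response is no reason to discard this subtype.

These expectations rest on limited evidence, so I will confirm the markers and TRPA1 response in our line before scaling up.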